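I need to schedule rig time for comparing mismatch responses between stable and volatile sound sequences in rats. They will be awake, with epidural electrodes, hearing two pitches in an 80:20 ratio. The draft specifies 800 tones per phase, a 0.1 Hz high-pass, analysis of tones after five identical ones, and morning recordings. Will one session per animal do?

Anaesthetic depth would be most people's first concern, but these animals will be awake.

What catches my attention is heavy selection ahead of an interaction test. Precision depends on the observations retained, and a change in an effect needs many more than the effect itself.

Our sessions would yield only about 53 deviants per phase. I could book enough time to see mismatch, yet leave us wrongly believing that rats ignore volatility.

In gently filtered human EEG, a two-tone history reveals phase differences that a five-tone history can miss. For rats that is only a lead. I will propose two as the primary minimum, giving about 128 deviants per phase, with third tones as standards and five as the sensitivity analysis. I will book a pilot first and compare estimates and intervals under both rules. If short runs preserve the effect, two should tighten the interval, and I will calculate the number of sessions from that precision.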